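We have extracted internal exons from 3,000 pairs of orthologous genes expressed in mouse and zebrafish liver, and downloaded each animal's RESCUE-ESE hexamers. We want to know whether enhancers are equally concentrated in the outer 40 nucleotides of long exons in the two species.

A quick scan would probably understate the concentration in fish. To see why, write density as D = matches / hexamer windows, which is the summed frequency of the listed hexamers. Thus D(flank) / D(core) exceeds one only when those hexamers are collectively commoner near boundaries. The ratio still depends on the list.

Coding hexamers also spell amino acids. Let b be an amino acid's slope of frequency against boundary distance. Let z be its codon count across all motif frames, minus the expected count, divided by the standard deviation, using random sets at genomic codon frequencies. Motifs concentrated at boundaries should pair high z with negative b, so the rank correlation should be negative.

Mouse and zebrafish have similar b, but the C-rich, A-poor fish list reverses that correlation. Suspicion therefore falls on the list.

So check composition and this correlation first. Upon failure, scan both animals with shared motifs and with the human list, after retesting each. These replacements are unvalidated in fish, so distrust differences that appear with only one set.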